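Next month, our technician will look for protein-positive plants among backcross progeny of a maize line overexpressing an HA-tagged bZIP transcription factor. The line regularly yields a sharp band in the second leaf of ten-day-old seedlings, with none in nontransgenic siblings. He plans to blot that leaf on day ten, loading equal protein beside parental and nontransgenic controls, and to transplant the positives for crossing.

Nothing here needs changing. Some transcription factors escape a leaf screen: tagged PLATZ1 stays below detection in expanded wheat seedling leaves even when its transcript is plentiful. That is a reason to try other tissues when a protein's behavior in leaves is unfamiliar. This bZIP, though, is regularly seen in the very leaf and at the very age he will sample, so dissecting apices or adding a proteasome inhibitor would be wasted effort. He should run the day-ten blots and transplant the seedlings that match the parental control.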